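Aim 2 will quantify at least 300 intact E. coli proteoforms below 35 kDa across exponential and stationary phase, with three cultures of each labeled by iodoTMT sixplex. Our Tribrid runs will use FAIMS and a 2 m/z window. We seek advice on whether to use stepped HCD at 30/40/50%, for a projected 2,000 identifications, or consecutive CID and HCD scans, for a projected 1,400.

Reviewer's comment: These projections count an intermediate success, while the aim requires a further event with its own threshold. When that threshold is higher, maximizing the intermediate can reduce the final output. Identification here needs only informative backbone cleavage, but quantification needs reporter release, which in intact proteoforms takes much more energy. The larger projection therefore favors the method likely to miss the target.

Multiply identifications by the cysteine-containing fraction, about 0.4, and then by the fraction of those with all six reporters. For stepped HCD the latter is near 0.25, giving 2,000 × 0.4 × 0.25, or 200 proteoforms. Their ratios may look accurate and give no hint of the loss. A dedicated reporter scan raises completeness, though only to about 0.6, giving 1,400 × 0.4 × 0.6, or roughly 340.

I recommend the second design, specified as CID at 25% normalized collision energy for identification and HCD at 80% for quantification on each precursor. Since the margin over 300 is slim, measure both fractions in a pilot and redo the calculation before committing to that number.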